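This method is for MALDI imaging of endogenous neuropeptides in rodent brain. In rat brain frozen in −20 °C isopentane and thaw-mounted, expect many intact enkephalins, dynorphins and tachykinins to give about a half to a sixth of their heat-stabilized signal, even when freezing starts one minute after decapitation. Their fragments are roughly two to ten times stronger. Nociceptin goes undetected, and some proenkephalin peptides vanish from the caudate-putamen while remaining visible in the globus pallidus.

The probable cause is postmortem cleavage by peptidases, although altered extraction or ionization could explain part of the gain with heating. Freezing only suspends enzyme activity, whereas heating to 95 °C irreversibly denatures most enzymes.

Heat-stabilize the fresh brain at 95 °C before freezing it. One way is to place the whole brain in a conductive heat stabilizer, evacuate the holder and start a minimal-compression program one minute after decapitation, then store the brain at −80 °C. For imaging, one workable preparation is to wash 12 µm sections in 45 mL of chloroform for 35 seconds, then apply 25 mg/mL 2,5-dihydroxybenzoic acid in 50% acetonitrile with 0.2% trifluoroacetic acid.

Heating can cause slight compression, drying and small voids, yet peptide images can remain usable at 150 µm resolution. If you also image derivatized small transmitters in heated tissue, normalize them to sprayed deuterated standards with matching derivatization chemistry. This reduces ion suppression artifacts that root-mean-square normalization leaves behind.

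The benefit holds across several brain regions in ovariectomized female rats at 150 µm. For other rodents, heat anyway if you have a stabilizer. Before buying one to replace colder freezing, or committing samples to finer imaging, heat one hemisphere and freeze the other at the same delay, then image both on one slide with a sprayed, isotope-labeled peptide standard. Compare parent and fragment pairs such as dynorphin A(1–8) and A(2–8), and adopt heating if parents rise, fragments fall and the morphology suits your resolution.

Freezing alone is reasonable for targets that give similar signal either way in rat brain, including cerebellin, dopamine, norepinephrine and serotonin. Without a stabilizer you can still map many intact peptides, but report fragment-to-parent ratios and do not read missing signal as absence. By default, heat the fresh brain first and then freeze it.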